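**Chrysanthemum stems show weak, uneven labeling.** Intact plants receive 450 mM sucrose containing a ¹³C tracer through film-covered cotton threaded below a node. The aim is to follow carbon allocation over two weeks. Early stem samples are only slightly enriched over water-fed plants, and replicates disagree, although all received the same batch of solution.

Sugar at or above 300 mM can crystallize along cotton even under film, stranding tracer outside the plant. Keep the concentration and change the entry point.

On fresh plants, cut the blade off the leaf at that node and immediately submerge the petiole tip in a supported tube of solution. Top up regularly. After seven days, trim another 0.5 cm and reimmerse at once. This adapts feeding through the central stalk of rose leaves, so first confirm stem enrichment in a few chrysanthemums, including during week two.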